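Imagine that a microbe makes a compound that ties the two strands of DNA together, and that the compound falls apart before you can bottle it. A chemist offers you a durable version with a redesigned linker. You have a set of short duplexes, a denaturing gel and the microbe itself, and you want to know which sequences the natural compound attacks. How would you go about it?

Most people would screen the durable version and assume it has the same tastes, only fainter. That can put the sites in the wrong order. At pH 7.4, bacterial colibactin crosslinks AT-rich sites and barely crosslinks those with two central GC pairs. At pH 5, a mostly cyclized analog crosslinks those GC-centered sites robustly. The disagreement probably stems from the analog's missing charged center.

So give both agents a chance to refuse something. Make one duplex with the native site and another with a site the natural compound rejects. Expose both to the microbe, with an isogenic nonproducer as control, and to the analog, with a vehicle control. Stay below saturation, and run the analog in its usual buffer and in the microbe's medium.

For each lane, divide the crosslinked signal by the sum of crosslinked and uncrosslinked signals, and multiply by 100. Rank the sites within each agent. If the orders agree, vary central, reacting and flanking positions, and map the reacting bases. Until all of that matches, take your sequence conclusions from the microbe.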